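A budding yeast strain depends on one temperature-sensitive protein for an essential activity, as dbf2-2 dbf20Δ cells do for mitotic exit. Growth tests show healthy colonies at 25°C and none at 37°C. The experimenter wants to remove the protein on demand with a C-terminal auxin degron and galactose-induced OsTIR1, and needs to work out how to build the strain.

Survival requires activity above a threshold. Deleting DBF20 removes the backup, dbf2-2 weakens what remains, and a tag can subtract more without any induction. In W303, one or three C-terminal miniAID repeats are both lethal without auxin or galactose, so shortening the tag fails.

It follows that you must lower the threshold first. Dbf2 promotes Cdc14 release, so introduce dominant CDC14-TAB6-1, which loosens Cdc14's nucleolar anchoring. Then add 3×miniAID at 25°C. Because the bypass is partial, tagged cells grow, yet galactose plus auxin still stops proliferation. Give every control the bypass too.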